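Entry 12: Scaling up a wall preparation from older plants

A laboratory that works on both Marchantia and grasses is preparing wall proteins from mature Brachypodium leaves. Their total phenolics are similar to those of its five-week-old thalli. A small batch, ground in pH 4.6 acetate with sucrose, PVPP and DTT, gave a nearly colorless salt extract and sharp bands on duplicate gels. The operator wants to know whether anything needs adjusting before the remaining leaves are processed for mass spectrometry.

Assessment: No adjustment is needed. A buffer change is called for when tissue darkens severely during acidic wall purification, as mature Marchantia does even with DTT. In that case, 10 mM tris(2-carboxyethyl)phosphine (TCEP) goes in with 20 mM DTT and PVPP ahead of grinding, because gel filtration cannot clear the color later.

Here, the trial extract from these very leaves is nearly colorless, so that oxidation problem is absent. The similar phenolic totals are no reason for concern. Brachypodium normally extracts cleanly at such levels, and the liverwort's behavior probably reflects phenolics lodged in its walls together with abundant polyphenol oxidases and peroxidases.

Action: Proceed with the established protocol.

1. Divide the amount of protein required by the trial's yield per gram to set the harvest, and allow some extra for losses.
2. Make the same 5 mM sodium acetate buffer at pH 4.6, with 0.4 M sucrose and the customary PVPP. Add the usual DTT and protease inhibitors fresh.
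3. Homogenize the washed leaves at 4°C, keeping the trial's blending conditions and ratio of buffer to tissue.
4. Pellet the walls at the usual centrifuge setting. Pass them through acetate containing 0.6 M sucrose, followed by acetate containing 1 M sucrose.
5. Flush them well with acetate over 25 µm mesh. Powder them under liquid nitrogen and lyophilize the powder.
6. Elute the proteins with two portions of 0.2 M calcium chloride and two of 2 M lithium chloride, each made up in acetate.
7. Pool the eluates, desalt them and measure the protein.

Verification: Run an aliquot beside the trial extract on SDS-PAGE. If the sample is still pale and the patterns agree, submit it for digestion and analysis. Describe the results as the salt-extractable wall proteome, since covalently attached proteins remain in the residue.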